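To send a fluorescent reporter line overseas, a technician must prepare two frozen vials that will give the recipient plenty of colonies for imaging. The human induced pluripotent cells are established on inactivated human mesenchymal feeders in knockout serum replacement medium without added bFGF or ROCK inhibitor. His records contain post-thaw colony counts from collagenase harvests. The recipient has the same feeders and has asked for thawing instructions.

**What should go into the vials, and why?**

He should send single cells. He disperses each well with Accutase at 37°C, dilutes, strains, spins and freezes it in one vial using his normal DMSO procedure. Conventional collagenase clumps tend to return fewer colonies in this system, probably because a well supplies far fewer clumps than cells and cryoprotectant enters them unevenly.

**Should the recipient add bFGF to help the cells along?**

No. On human mesenchymal feeders, it suppresses recovery more as the dose rises, and leaving it out for just two days only partly helps. The instructions should specify fresh feeders and no bFGF throughout recovery. This advice is specific to the system, as cultures on mouse feeders need bFGF.

**How can he confirm the choice before shipping?**

Since the evidence is slight, he should freeze matched wells each way and thaw into triplicates. Around day 12, he divides the mean number of undifferentiated, alkaline phosphatase-positive colonies by the fraction of a source well plated. He also checks pluripotency markers and karyotype, because dissociation can favor abnormal cells.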